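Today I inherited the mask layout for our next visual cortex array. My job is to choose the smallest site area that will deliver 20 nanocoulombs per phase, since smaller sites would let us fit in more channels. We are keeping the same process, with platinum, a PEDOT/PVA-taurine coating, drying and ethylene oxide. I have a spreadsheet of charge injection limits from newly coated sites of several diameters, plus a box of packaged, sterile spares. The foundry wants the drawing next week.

Spreadsheets like this get filled in at the coating bench, before drying and sterilisation have had their likely effect of lowering the limit. Using mine could leave every site undersized, even if storage capacity holds up.

I'll fully rehydrate the spares and pulse them at our intended width until access-corrected cathodic polarisation reaches −0.6 V against Ag/AgCl. Current times width gives each diameter's deliverable charge. No dependable correction factor exists, so those readings will decide which size clears 20 nanocoulombs. I'll leave headroom and have it verified in tissue.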